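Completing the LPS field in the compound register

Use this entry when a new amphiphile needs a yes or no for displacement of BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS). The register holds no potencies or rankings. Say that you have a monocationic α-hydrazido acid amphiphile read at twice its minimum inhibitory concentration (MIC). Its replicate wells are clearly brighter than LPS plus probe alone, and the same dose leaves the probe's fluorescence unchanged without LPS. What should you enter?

1. Confirm what is being asked. Amphiphiles of this kind lose signal at doses above about their MIC, which matters when you estimate binding strength, rank analogues or interpret a weak reading. Here the question is only whether displacement occurs. A loss of signal would make the increase smaller, so a clear increase still answers it.

2. Use the LPS-free wells you already have. Their unchanged signal shows that the compound is not simply fluorescing or brightening the probe by itself. The increase therefore depends on LPS being present.

3. Record the readings and the conditions. Include the compound dose, the LPS lot, the buffer and the replicate values for the sample and controls, so that a later reader can see what the entry rests on.

4. Word the result to match the question. Write that the compound displaces the probe at the tested dose, since the register needs no statement about maximum response or affinity.

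5. Enter "yes" and close the record. The existing wells are sufficient, so move on to the next compound.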